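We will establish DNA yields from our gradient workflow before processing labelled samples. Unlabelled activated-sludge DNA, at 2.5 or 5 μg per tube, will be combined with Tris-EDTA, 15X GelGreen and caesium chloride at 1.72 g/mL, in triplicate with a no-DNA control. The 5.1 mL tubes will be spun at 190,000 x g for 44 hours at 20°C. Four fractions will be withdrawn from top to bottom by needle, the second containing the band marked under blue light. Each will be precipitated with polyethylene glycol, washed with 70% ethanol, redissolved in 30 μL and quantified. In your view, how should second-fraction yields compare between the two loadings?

The DNA first binds GelGreen, which at 15X should be in excess at both loadings, so both should band at essentially the same density. Neither amount overloads a 5.1 mL gradient. Short fragments and sequences of extreme GC content spread into the flanks, but in the same proportion from the same extract.

Withdrawal could leave DNA behind if the visible band were misplaced or the layers mixed. However, fluorescence comes from dye bound to the DNA itself, and microgram bands should be readily visible. Erasing a twofold difference would require consistently losing an extra half of the DNA from only the 5 μg tubes. Ordinary needle disturbance is much more likely to add scatter at both loadings.

Precipitation and washing then lose some DNA to the supernatant, tube walls and pellet handling. A fixed loss would penalise the smaller loading, but microgram quantities generally precipitate adequately with polyethylene glycol, so the effect should be modest. Most dye and salt are removed before the pellet is redissolved.

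The 5 μg tubes should therefore give roughly twice the second-fraction yield of the 2.5 μg tubes, and twice the concentration in 30 μL. Percentage recovery should be similar and incomplete in both, with the no-DNA control near background.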